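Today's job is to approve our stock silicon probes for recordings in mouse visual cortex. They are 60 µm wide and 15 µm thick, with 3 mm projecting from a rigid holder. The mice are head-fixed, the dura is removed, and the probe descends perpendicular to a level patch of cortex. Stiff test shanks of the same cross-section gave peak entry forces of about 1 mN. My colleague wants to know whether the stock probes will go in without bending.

An entry force like this is recorded as the tip dimples the tissue, loading the shank until the surface gives and the force suddenly drops. The probe enters if its buckling load exceeds that peak, and that load depends on whether the tip stays put.

On a ganglion or nerve with a tough, curved sheath, the tip can skate or the tissue can roll. There I would use the fixed-free effective length factor, K = 2. Here the approach is perpendicular to flat, stable cortex with the dura off, so the usual pinned-tip value of K = 0.7 is reasonable.

The smallest second moment of area is I = wt³/12, or 1.69 × 10⁻²⁰ m⁴ for this width and thickness. Taking E = 169 GPa and L = 3 mm, I get a buckling load of π²EI/(KL)² = 6.4 mN. That is about six times the entry force, which leaves room for scatter and fabrication tolerance.

I will approve the stock probes and watch the first insertions as usual. Extra thickness would only displace more cortex.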